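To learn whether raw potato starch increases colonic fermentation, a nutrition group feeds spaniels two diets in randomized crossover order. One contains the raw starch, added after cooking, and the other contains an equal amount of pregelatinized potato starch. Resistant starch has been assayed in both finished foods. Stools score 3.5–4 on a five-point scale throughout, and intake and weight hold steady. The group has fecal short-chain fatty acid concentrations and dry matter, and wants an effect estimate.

Each measurement reflects dog, period and diet, so comparing diets within dogs removes stable individual differences. Illness would add another term if a sugar-heavy control caused diarrhea, lowering fatty acids by itself. Here the control uses digestible starch and stools are normal, so the ordinary comparison holds.

Divide wet concentrations by the dry matter fraction, then estimate raw minus pregelatinized within dogs, allowing for period. Report that effect with its confidence interval. Resistant starch findings vary between labs, so check how consistently these dogs respond.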